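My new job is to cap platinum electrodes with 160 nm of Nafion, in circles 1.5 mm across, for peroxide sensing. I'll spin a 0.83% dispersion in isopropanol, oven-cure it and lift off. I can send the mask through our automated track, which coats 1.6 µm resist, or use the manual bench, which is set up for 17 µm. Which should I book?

The track is convenient, and ten times the film sounds ample. But that ratio compares a barrier with a dried solid, when what I pour over the barrier is nearly all solvent. Any relief that stays drowned while a coating thickens is liable to be blanketed. Relief that stands clear while the coating is runny probably lets it break into islands.

Dividing 160 nm by a volume fraction of about 0.003 gives a little over 50 µm. The track's resist is about a thirtieth of that, and the bench's about a third. With the track, I might get caps joined to the film outside them, and strip some electrodes bare. Deep openings might leave rims, but I can look for those with the profiler.

The arithmetic doesn't give me a minimum height, and thin resist hasn't been shown to fail. The working figure comes from a small amount of process experience: 15–20 µm, around a hundred times the dry Nafion, leaves pads isolated.

So I'll book the bench at 17 µm, spin at 750–1000 rpm for 3–10 seconds, and cure at 120 °C for 20 minutes. A test piece goes first, to settle stripping conditions and check the edges. Should any caps be bridged, my first change will be to put down less Nafion.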